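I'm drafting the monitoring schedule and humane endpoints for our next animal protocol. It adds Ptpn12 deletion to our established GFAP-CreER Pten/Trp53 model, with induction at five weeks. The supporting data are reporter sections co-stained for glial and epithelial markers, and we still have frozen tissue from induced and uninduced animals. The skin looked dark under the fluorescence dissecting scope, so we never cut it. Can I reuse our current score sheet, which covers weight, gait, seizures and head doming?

Section that skin, stain it for CD31, and go through the vessels one by one looking for reporter in their lining. Your endpoints depend on the answer. Rare labeled endothelial cells can be invisible in intact tissue, and your existing stains would not identify them.

Such cells can occur with GFAP-CreER. Your present model would give no warning, since Pten/Trp53 loss spares the skin vessels, whereas additional Ptpn12 loss can mean angiosarcoma in almost every animal.

Sample head, limb and perianal skin from several mice, plus mediastinum, and compare with uninduced tissue. Verify overlap by confocal imaging and express positives as a share of endothelial cells. You need about 3,000 negative cells at a site to exclude 0.1% labeling with 95% confidence.

If any endothelium is labeled, add regular whole-body inspection for dark lesions, and agree on limits for size, ulceration and bleeding with your veterinarian. State that these may require euthanasia before neurological signs appear. Because the evidence covers only one mainly FVB line, refine the schedule with a small first cohort.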